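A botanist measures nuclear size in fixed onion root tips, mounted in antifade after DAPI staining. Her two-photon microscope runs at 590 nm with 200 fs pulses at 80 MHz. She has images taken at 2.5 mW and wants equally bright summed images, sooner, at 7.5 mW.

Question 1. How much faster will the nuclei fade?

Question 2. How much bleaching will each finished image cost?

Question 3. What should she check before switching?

Each frame both yields photons and destroys dye, and each process has its own dependence on power.

Answer 1. Expect 3–9 times faster fading. DAPI's bleaching exponent here is above 1 but at most 2, so the cubic prediction of 27 misleads.

Answer 2. Signal has an exponent near 1.7, so she needs up to 6.5 times fewer frames. The dose stays roughly level, at 0.5–1.4 times, though saturation can raise it.

Answer 3. Because the evidence is sparse, she should compare fading rate divided by signal on fresh fields at three powers.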